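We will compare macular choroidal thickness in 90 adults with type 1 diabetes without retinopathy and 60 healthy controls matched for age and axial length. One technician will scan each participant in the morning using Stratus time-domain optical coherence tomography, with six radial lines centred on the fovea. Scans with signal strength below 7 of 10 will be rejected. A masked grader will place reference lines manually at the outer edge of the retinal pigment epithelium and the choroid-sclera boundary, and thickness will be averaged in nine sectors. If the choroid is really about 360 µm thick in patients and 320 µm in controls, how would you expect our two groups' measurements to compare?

The measurement depends on seeing the choroid-sclera boundary, and Stratus cannot reliably show it at these depths. Its roughly 820 nm light is strongly scattered by the pigment epithelium and choroid, and its slow time-domain acquisition lacks the sensitivity and frame averaging needed to recover the deep signal. In choroids 320–360 µm thick, the image will usually fade into noise before the sclera is reached. A signal strength of 7 or more mainly indicates a good retinal image.

The grader would therefore tend to place the outer line where the signal disappears, a depth governed largely by pigmentation, media clarity and the instrument. Masking, matching and sector averaging cannot recover a boundary that was never recorded. The study should use enhanced-depth spectral-domain or swept-source OCT, with boundary visibility as an acceptance criterion.

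As designed, I would expect many ungradable scans, or falsely thin and broadly similar values in both groups. The true 40 µm difference would be mostly or entirely missed, and a null result would not show that the choroids are alike.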